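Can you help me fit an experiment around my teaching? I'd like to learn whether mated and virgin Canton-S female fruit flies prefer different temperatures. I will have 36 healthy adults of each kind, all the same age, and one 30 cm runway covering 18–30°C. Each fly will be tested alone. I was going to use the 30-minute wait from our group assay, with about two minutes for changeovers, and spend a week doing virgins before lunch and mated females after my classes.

Each reading arises from a fly walking along the gradient and choosing a place, and that choice depends partly on the hour. Canton-S flies select warmer temperatures later in the day, so your timetable would push the mated group upward whether or not mating matters.

The half-hour wait is what makes the job so long. When Canton-S adults are tested alone on a 30 cm gradient, the average at three minutes is close to that at 10–20 minutes. I would proceed as follows.

1. Reserve the same two hours after class on three days.
2. Hold the lighting steady, the room near 25°C and the humidity at 50–65%. Equilibrate the gradient for 10 minutes before starting.
3. Release one female, record the temperature at her position after three minutes, remove her, and recheck the gradient.
4. Alternate virgin and mated flies, testing 12 of each per session.

At five minutes per fly, you will finish in six hours of testing. Compare the groups within each day, then average the three differences.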